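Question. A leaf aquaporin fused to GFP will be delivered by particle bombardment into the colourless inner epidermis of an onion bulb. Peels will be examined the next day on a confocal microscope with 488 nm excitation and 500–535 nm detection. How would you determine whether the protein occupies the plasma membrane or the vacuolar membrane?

Model answer. Assigning a membrane from a green outline recalls assays in which native light is confused with signal. In silk gels containing tissue matrix, for instance, a fall in the matrix's own glow makes crosslinking read low.

Such confusion needs a competing emitter. In green leaf cells, chloroplast autofluorescence can draw a false envelope ring, which only lifetime or spectral measurements can reliably separate from GFP. These bulb cells have no chloroplasts, so that source is absent.

Use ordinary confocal imaging at the stated settings, coexpressing a red plasma membrane marker. Take optical sections through the nucleus, where the two membranes separate. The plasma membrane follows the wall, whereas the vacuolar membrane curves around the nucleus on its inner side. Assign the protein according to which path the GFP follows.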